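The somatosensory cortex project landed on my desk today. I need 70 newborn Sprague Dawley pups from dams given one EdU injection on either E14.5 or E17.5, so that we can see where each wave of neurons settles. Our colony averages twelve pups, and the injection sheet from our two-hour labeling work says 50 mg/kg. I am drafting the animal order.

I should drop to 25 mg/kg before counting dams. A dose tolerated for two hours can damage cells over later divisions, so at 50 I cannot assume twelve pups at birth, even with the later injection. Between 10 and 25 mg/kg, litters should stay close to normal and neurons should still stain clearly. Buying extra rats would only compensate for a loss I can probably avoid. The cutoff is not firmly known, so I will order in batches and check the first births against our records. Small litters with bright nuclei would send me toward 10 mg/kg.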